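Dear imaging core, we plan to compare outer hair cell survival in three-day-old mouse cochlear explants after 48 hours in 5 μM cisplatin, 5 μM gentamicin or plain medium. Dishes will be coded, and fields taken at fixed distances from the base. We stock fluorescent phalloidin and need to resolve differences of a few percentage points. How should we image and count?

Dear colleagues, the usual concern is that vulnerability varies along the cochlea, but your fixed positions take care of that. I would think instead about what you accept as evidence of a cell. Anything that remains detectable apart from its maker can be credited to a place where no maker exists. In single-cell secretion assays, for example, antibody drifts into other cells' capture particles and makes idle cells look productive.

Phalloidin shows hair bundles, which can stay at the surface after the body has gone. Under your conditions, cisplatin decapitates roughly 7% of cells and gentamicin about 2%, so bundle counts would make cisplatin look milder in the comparison than it is.

Please add an antibody against myosin VIIa, and we will collect stacks through the cell bodies. Read single planes, because a projection can put a stranded bundle over its neighbour's body. Bundles alone can suffice for gentamicin, but this comparison needs one rule for all three groups: count a bundle only if its own body is attached.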